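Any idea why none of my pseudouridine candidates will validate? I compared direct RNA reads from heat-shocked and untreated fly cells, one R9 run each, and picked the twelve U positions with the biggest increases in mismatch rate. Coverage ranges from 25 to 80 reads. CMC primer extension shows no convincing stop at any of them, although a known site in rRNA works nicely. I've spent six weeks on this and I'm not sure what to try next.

Most likely your candidates are statistical noise. At 25 reads, three extra miscalls shift the mismatch rate by 12 percentage points, and picking the largest changes among thousands of positions selects those accidents. With one run per condition, you also can't separate heat shock from run variation.

Pause the primer extensions and reanalyze. Shuffle reads between conditions, preserving coverage, and repeat your selection. Also look at the largest decreases. If either gives changes as big as your twelve, the list is probably noise. Keep only sites with specifically U-to-C errors that survive a count-based test with multiple-testing correction, excluding SNPs, homopolymers and splice junctions.

Even a real increase at U needn't mean pseudouridine. With R9 and Guppy, U is the most error-prone base, and a modified C nearby may raise its mismatches without giving a CMC stop. Rank positions of all four bases by their increase over untreated, and check whether a neighbor changes more than your candidate.

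Another possibility is sensitivity. Your rRNA control is abundant and probably almost fully modified, so it doesn't show that you could detect a partly modified mRNA. Check for extension past each candidate in the untreated lane without CMC. If there's none, that negative tells you nothing.

Next, I'd collect three biological replicates per condition and use BID-seq, or bisulfite treatment with targeted amplicon sequencing if any candidates survive. Include unmodified in vitro transcripts to measure background. If you stay with nanopore, require at least 100 reads per site in each replicate, and validate the most abundant reproducible candidates first.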